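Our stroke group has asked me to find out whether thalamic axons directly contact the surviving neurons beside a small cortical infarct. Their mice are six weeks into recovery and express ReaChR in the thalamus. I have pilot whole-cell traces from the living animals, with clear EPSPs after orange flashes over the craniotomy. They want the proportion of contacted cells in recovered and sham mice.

An EPSP could come through a neighbor, so I need to stop local firing. Copying the slice cocktail would mean too little tetrodotoxin (TTX) to trust at depth, plus the convulsant 4-aminopyridine on injured cortex. With intense light in vivo, direct EPSPs should outlast TTX without that rescue.

My sequence will be baseline flashes (2 ms, about 20 mW, 400 µm spot), surface TTX alone at 1 mM, current injection to prove that spiking has stopped, and the same flashes again. Cells that still respond count as contacted. I will confirm in some that glutamate antagonists remove the response, and examine sections for cortical somata carrying ReaChR.

Roughly 15 cells per condition will show whether pre-drug onset predicts the outcome. If there is a clean split, likely around 5 ms, I can score the remainder by timing under the same light. Otherwise, I keep using TTX.

I cannot assume that this holds beside an infarct, and weak contacts may escape detection. I will calibrate stroke and sham separately, and check illumination and expression if a known direct input fails.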